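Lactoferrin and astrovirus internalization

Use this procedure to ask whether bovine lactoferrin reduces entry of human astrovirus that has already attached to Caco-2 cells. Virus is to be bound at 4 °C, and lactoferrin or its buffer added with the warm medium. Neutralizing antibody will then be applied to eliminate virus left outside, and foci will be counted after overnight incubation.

1. **Determine the warming interval with buffer alone before testing lactoferrin.** In these cells, at least one human astrovirus escapes antibody later than it releases its genome as measured with neutral red. Release is half done in about 45 minutes, while half-escape needs around an hour with one monoclonal and double that with one serum. A borrowed interval can leave you very little control signal to inhibit.

2. **Prepare paired wells for 0, 30, 60, 120, 180 and 240 minutes of warming.** Bind cold, wash, warm, and give antibody to one well of each pair. Calculate escape as foci with antibody divided by foci without. The partner well accounts for handling losses.

3. **Inspect time zero first.** Almost no foci should survive. If many do, use stronger or different antibody, or eliminate premature warming, and start again. Otherwise, unneutralized surface virus will be scored as having escaped.

4. **Interpolate the halfway point between two warmed samples.** Add earlier samples if the first is already above half. Extend the series if the last is below half or escape is still increasing. The estimate needs measurements on both sides.

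5. **Compare lactoferrin and buffer around that time.** Wash before adding antibody, and hold its lot, dilution, temperature and exposure constant, since the result can depend on this step. Keep no-antibody partners for both treatments to reveal overall losses of infection.

6. **Check the fold change without antibody.** Neutral red genome release is one option. Agreement makes it less likely that lactoferrin merely alters neutralization.

7. **Record the result as an escape time.** A clean zero shows that the antibody neutralizes bound virus, but does not establish when particles physically enter.

8. **File the curve with the reagent details.** It applies only to that procedure, so repeat it after any change. Book the lactoferrin plates once the current antibody lot has its own curve.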